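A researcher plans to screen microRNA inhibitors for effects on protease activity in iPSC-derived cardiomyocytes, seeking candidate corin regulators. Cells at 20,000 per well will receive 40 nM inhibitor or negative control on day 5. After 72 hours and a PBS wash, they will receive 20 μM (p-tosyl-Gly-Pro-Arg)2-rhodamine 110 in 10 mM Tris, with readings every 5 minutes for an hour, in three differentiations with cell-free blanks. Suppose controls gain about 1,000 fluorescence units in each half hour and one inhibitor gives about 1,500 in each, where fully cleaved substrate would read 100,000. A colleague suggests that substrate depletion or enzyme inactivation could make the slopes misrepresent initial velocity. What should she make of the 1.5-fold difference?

Let's follow the substrate from the well to the slope. We start with 20 μM, and after an hour the controls have gained 2,000 units and the treated wells 3,000, out of a possible 100,000. That is only 2% and 3% of the full signal. We should allow for cleavage happening in two steps, through a dimmer monoamide, so more molecules have been cut once than those percentages suggest. But if that were seriously draining the substrate or changing the signal per cut, the traces would bend. Instead, each condition gains the same amount in both half hours.

Now we follow the enzyme. If it were dying or being lost appreciably, the second half hour would yield less than the first, and it doesn't. Hiding that would require a compensating rise of just the right size in both conditions, which is unlikely. The five-minute readings will also show any brief lag or burst, and the blanks account for spontaneous hydrolysis.

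Finally, we ask who does the cutting. Other trypsin-like proteases can cleave Gly-Pro-Arg, and 10 mM Tris alone is hypotonic enough to expose intracellular enzymes. The steady slopes argue against progressive release during the read, but they cannot identify the enzyme. That limits what we call a hit, while leaving the rate comparison intact for a screen seeking candidates.

She should take the result as a real 1.5-fold increase in substrate-cleaving activity per well, about 50 versus 33 units per minute, with the slopes being fair measures of initial velocity. Depletion and inactivation do not explain it. The inhibitor merits follow-up, where checking cell content and whether CORIN knockdown removes the increase will show whether it regulates corin.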